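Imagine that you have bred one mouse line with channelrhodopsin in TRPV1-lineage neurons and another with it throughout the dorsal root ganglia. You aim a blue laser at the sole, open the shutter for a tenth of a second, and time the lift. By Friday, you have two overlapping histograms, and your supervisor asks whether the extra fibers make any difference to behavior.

Such histograms arise when a shutter snaps open and drives a synchronized volley, which can make different populations produce similar reflexes. The light's time course is therefore a variable to test. Keep your pulses, but also give every mouse seven or more identical ramps, climbing linearly for 15 seconds or until withdrawal. Then ask two things of each animal. What is its median latency? How variable is it, measured as standard deviation divided by mean? One line may be dependable and the other erratic, although evidence is too narrow to promise that.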